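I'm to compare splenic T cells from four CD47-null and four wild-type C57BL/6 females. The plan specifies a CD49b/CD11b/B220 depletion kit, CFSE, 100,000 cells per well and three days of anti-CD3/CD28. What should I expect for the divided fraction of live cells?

That readout assumes a treatment reaches every intended target. Cells it misses carry on as before. In zebrafish, one heat shock meant to unlock DNA barcode editing leaves most barcodes untouched, probably because each pulse switches few cells.

Repetition helps there, but my escapers offer nothing to bind: immature NK cells lack all three depletion markers. Knockout spleens hold more, and they divide in these cultures, more so than wild-type ones. I could mistake their division for a T-cell response, while also underseeding knockout T cells. I can't predict the net difference.

So I'll stain both genotypes for viability, CD3, CD4, CD8 and NK1.1 before labelling, and plate 100,000 divided by the CD3+ fraction. At harvest I'll restain and read CFSE within NK1.1-negative CD4+ and CD8+ cells.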